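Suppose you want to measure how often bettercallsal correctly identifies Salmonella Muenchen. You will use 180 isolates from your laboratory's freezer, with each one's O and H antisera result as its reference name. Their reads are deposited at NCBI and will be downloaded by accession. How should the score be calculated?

A conflict involves two names, so it can originate in either the tool or the reference. When the reference is NCBI Pathogen Detection's stored SeqSero2 call, that matters: around one Muenchen label in twenty changes on local SeqSero2 typing of assemblies, so you would retype before scoring.

Here, however, the reference names come from agglutination of the isolates themselves. NCBI supplies only reads, and its stored calls never enter the calculation. Score as usual, dividing the number called Muenchen by both bettercallsal and antisera by the number called Muenchen by antisera.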